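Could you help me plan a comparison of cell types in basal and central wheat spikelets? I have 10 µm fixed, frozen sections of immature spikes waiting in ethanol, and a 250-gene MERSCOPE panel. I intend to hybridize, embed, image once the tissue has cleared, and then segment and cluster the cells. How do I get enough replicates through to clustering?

Your replicate count depends on accepting slides that still show tissue. Wheat may never turn transparent, probably because its walls survive clearing. Photobleach for 3–8 hours before hybridization, comparing autofluorescence before and after at identical settings. Once embedded, give the sections one day with proteinase K at 47 °C, then one to four days in enzyme-free clearing buffer at 37 °C. Recheck on imaging day, bleaching three more hours if they remain bright. Stain, and run those with reduced background and distinct DAPI nuclei. Verify known markers before clustering.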